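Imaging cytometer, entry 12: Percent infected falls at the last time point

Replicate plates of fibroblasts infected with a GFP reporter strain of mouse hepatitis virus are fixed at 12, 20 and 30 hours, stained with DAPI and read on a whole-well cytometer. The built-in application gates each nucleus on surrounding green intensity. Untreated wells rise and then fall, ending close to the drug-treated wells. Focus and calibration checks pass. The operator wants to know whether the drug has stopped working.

Likely cause: The untreated infection may have passed its fluorescence peak. Fused cells lose GFP as they die, and those still attached land in the negative gate. Total nuclear counts can look normal, so checking for cell loss is insufficient.

Remedy: Export the raw images and reanalyse them before judging the drug.

1. Relax any size or debris filter that rejects nuclear clumps.
2. Using only DAPI, join adjacent nuclei and retain large groups as syncytia. Adjust the settings until syncytia you marked by eye are found and uninfected wells of similar density give almost none.
3. Plot syncytium count, syncytium area, GFP area and nuclear count against time, normalised to imaged area.
4. Superimpose the GFP and syncytium masks. Abundant dark syncytia in late untreated wells point to advanced infection, although quenching can look similar.

Prevention: Take the endpoint no later than the GFP maximum. The usual guide of 20–24 hours rests on one virus and cell line, so time your own system. Reanalysis cannot restore cells that have washed away.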